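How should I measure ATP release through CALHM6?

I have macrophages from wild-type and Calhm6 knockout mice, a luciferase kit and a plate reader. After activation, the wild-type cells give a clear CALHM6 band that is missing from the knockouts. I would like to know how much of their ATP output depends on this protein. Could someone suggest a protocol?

Most people would first chelate calcium for a few minutes, because that opens CALHM1. With CALHM6, expect the genotypes to look alike, however strong your band is. The protein is mostly intracellular and probably contributes only once activation recruits it to the surface. You need to collect ATP for hours while the cells are being stimulated.

1. Seed about 150,000 resting macrophages per well of a 48-well plate. Keep densities equal, as cell contact may matter. Priming is unnecessary because CALHM6 appears within two hours of stimulation.
2. Keep them in ordinary culture medium with normal calcium and magnesium and no chelator.
3. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 at the same time. ARL 67156 slows the enzymes that would destroy ATP as it trickles out, so it must be there throughout.
4. Give control wells of each genotype only ARL 67156.
5. Leave the plate at 37°C for three hours. Any wash or medium change throws away your signal.
6. Read the supernatants with luciferase, using nanomolar ATP standards prepared in the same medium.
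7. Calculate (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout).

Be ready to resolve a difference on the order of 10 nM, depending on volume and cell number. A little lysis could supply that much, so measure LDH too. Also check how much spiked ATP survives three hours, particularly if you use serum.

The evidence behind these conditions is thin, and a time course will show whether they suit your cells. Nobody knows the opening trigger, and success in normal medium does not prove that calcium is required. Call your result CALHM6-dependent release, because it cannot show that ATP passes through the pore itself.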